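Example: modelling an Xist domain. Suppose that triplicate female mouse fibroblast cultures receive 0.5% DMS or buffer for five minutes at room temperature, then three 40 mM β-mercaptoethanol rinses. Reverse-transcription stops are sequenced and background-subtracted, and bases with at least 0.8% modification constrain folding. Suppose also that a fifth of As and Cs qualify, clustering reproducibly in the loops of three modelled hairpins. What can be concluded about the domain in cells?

Subtracting the buffer control removes natural reverse-transcription stops, but cannot remove anything DMS itself does to the fold. The dose could therefore matter if early methylations opened the RNA and exposed further bases. That would require multiple hits within the same structural element in a substantial share of molecules. Here only a fifth of As and Cs, roughly a tenth of all bases, reach 0.8%. If these typically carry a rough 1–3% modification, a 50-nucleotide hairpin receives about 0.05–0.15 hits at those sites, so most copies have none and few have two. The thiol rinses limit further reaction, and general unfolding would spread reactivity through the stems. A different dose would change how many bases cross the threshold, but is unlikely to relocate the clusters.

A separate concern is that the reactive bases were used to constrain folding, so their placement in loops is partly built into the model. That placement is not independent validation. However, the software cannot create reproducible clusters in the raw data, or supply complementary, poorly reactive sequences on either side of them. Low reactivity could also reflect bound protein or distant pairing, which limits confidence in the exact base pairs more than in the accessible patches.

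The domain thus contains reproducibly accessible, probably unpaired patches in cells, and the three hairpins are a reasonable, experimentally supported model of its predominant fold. There is no particular reason to attribute the pattern to the treatment. The model describes a population average at room temperature, and compensatory mutations would be needed to establish individual stems.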